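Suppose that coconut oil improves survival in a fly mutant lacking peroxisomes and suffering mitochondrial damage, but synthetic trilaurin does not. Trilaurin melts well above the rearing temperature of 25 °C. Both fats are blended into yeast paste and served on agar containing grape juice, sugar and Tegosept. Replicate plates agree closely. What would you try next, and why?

Model answer: The two preparations have been compared only in the presence of an additive that acts on the injured system. A constant of this sort can penalise one treatment selectively, by turning its minor side effects into a cost as large as its benefit.

Tegosept (nipagin) can impair mitochondria, and probably adds to a slight toxicity of the synthetic fat, though this remains unproven. An effective compound would then appear inert. The melting point invites work on emulsions, but does not establish that delivery failed.

The cheap next step is to test whether nipagin is masking rescue, as it can even where the natural oil succeeds. Leave dose and delivery alone. Rear mutants and healthy controls with no supplement, trilaurin or oil, on fresh agar with and without nipagin, using at least five groups of 25 larvae each. A trilaurin advantage that grows on removal indicates masking. Equal improvement in all groups means that nipagin is harmful but does not explain the discrepancy.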